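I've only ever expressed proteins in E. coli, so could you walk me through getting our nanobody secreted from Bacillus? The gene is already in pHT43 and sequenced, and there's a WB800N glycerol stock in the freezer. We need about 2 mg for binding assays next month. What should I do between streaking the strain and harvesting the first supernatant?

Transform by natural competence, screen a few clones, then scale up the best. Allow about ten days. First check that the nanobody is in frame with the AmyQ signal peptide and has a purification tag.

1. Streak WB800N on LB with 10 µg/mL neomycin and grow overnight at 37 °C.
2. Prepare plasmid from a recA-positive E. coli strain such as TG1. Natural transformation needs plasmid multimers, so DH5α preps work poorly.
3. Grow a fresh colony in Spizizen-type competence medium with tryptophan at 37 °C. At the end of exponential growth, dilute tenfold into warm starvation medium and shake for 90 minutes.
4. Add about 1 µg plasmid to 0.5 mL cells, shake for an hour, add 0.5 mL LB and shake for another hour. Plate on 5 µg/mL chloramphenicol, alongside a no-DNA control. Ampicillin selection is only for E. coli.
5. Restreak six colonies and check by PCR across a vector-insert junction, with untransformed WB800N as a control. Its chromosome carries bla, ColE1 and cat sequences where pHT43 can integrate, so also confirm free plasmid. Miniprep after lysozyme treatment (1 mg/mL, 30 minutes, 37 °C), run uncut and digested DNA beside the original plasmid, and freeze clones that match. If bands are too faint, transform the prep into E. coli and digest the recovered plasmids.
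6. Dilute overnight cultures to OD600 0.05 in 10 mL 2xYT with chloramphenicol. Induce at 0.7 with 1 mM IPTG, move to 30 °C and sample at 4, 8 and 20 hours. Include an uninduced control.
7. Precipitate 1 mL of each supernatant with 10% TCA, wash with cold acetone and run a gel or blot beside the cell fraction. Unconcentrated medium often shows nothing.
8. Grow the best clone in baffled flasks filled to a fifth or less. Yields vary, so budget for 1 mg/L purified and grow 2 to 3 L unless the pilot looks better.
9. Harvest at the best time point, spinning at 8,000 g for 20 minutes at 4 °C, and filter the supernatant.

For a His tag, exchange into binding buffer first, because spent medium can strip nickel. If you have no signal after two weeks, switch to periplasmic expression in E. coli, which often gives milligrams of nanobody per litre.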